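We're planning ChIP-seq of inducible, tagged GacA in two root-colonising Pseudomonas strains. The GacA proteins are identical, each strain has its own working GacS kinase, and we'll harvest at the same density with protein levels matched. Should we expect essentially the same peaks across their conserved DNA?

You've matched the protein, but its readiness to bind is set upstream, and upstream signals can vary between strains in the same medium. In another response regulator, CovR, phosphorylation can differ about fivefold, obscuring sites in either the less or the more phosphorylated strain. If your GacS kinases differ in output, conserved targets could appear lost. I can't predict the direction for GacA, and other labs' findings are inconsistent, so treat this as something to test.

Equal abundance gives you no assurance of matching lists. Run both strains at low induction and at roughly fourfold more inducer, and measure the phosphorylated fraction in each on Phos-tag gels, without boiling the extracts. Interpret the lists across both doses, comparing enrichment at each promoter and, separately, at each non-promoter site. Peak counts are no gauge of activity. If many faint peaks over identical DNA grow with induction, suspect a global activity difference and see whether the gels agree.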